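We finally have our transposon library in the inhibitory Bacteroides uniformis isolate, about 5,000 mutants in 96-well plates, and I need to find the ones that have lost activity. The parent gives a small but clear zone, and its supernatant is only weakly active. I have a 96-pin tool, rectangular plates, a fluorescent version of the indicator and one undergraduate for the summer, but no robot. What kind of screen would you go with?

I'd pin the library onto agar, overlay with the indicator and look for missing zones. That uses the activity you can already see, whereas weak supernatant would make a noisy screen. It's only about 53 plates per pass, so duplicates are manageable in three or four weeks.

- Spend the first week optimising with the parent at 96-spot spacing. Compare one and two days of anaerobic growth and a few indicator dilutions, since thinner lawns give larger zones.
- Pin onto dry, reduced plates without selection antibiotic, which could inhibit the indicator. Include parent and non-producer controls in each batch.
- Photograph the spots before overlaying, so poor growers aren't mistaken for hits.
- Kill with chloroform vapour in a hood, air for thirty minutes, and gently add about 10 ml of seeded soft agar. Test your plates first, as chloroform attacks polystyrene.
- Restreak anything with a reduced or absent zone, retest three colonies, and map insertions by arbitrary PCR. Prioritise loci hit independently, then complement.

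If you see streaks or detached patches of clearing, retest the mutants under them separately. The overlay can apparently sweep some poorly diffusing Bacteroides toxins across the surface, which could make an inactive mutant look active.

If the zones are too small to score, pin mutants onto a freshly spread fluorescent indicator lawn and look for positions that stay bright. Mixed spots read by fluorescence are also worth trying if killing is very short range. GFP and mCherry need oxygen to mature, so give those plates an hour or two in air before imaging.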